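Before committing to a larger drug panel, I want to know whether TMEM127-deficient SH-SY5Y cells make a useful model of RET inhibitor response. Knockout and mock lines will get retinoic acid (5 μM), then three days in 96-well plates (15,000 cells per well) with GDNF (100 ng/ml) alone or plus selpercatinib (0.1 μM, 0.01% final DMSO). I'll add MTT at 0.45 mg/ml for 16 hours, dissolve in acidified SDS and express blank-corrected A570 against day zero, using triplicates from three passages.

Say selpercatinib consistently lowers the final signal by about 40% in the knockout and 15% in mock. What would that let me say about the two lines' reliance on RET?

The MTT assay was developed on proliferating lymphoid cell lines, with a few hours of dye exposure. It relies on each cell making a similar amount of formazan, and on the signal still rising with cell number. Retinoic acid-treated SH-SY5Y cells meet the first condition only approximately, since differentiation changes metabolism and TMEM127 loss alters membrane trafficking, which could affect dye handling. However, a fixed difference in formazan per cell cancels when each line is compared with its own GDNF-only wells. Any drug-induced fall in metabolism would remain, but that would still be a response to RET inhibition.

The 16-hour incubation tests the second condition, because dense wells can approach a plateau. To create this result, saturation would have to compress a true 40% loss to 15% in mock while sparing the knockout. That is unlikely with equal seeding, especially as TMEM127 loss should increase surface RET and favour growth. If the knockout wells are denser, compression would understate the difference.

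The solvent is another candidate, since the GDNF-only wells apparently lack it. Yet 0.01% DMSO is tenfold below the routinely tolerated 0.1%, and it would need to harm the knockout selectively by about 25 percentage points. Matching the vehicle is easy, but DMSO is not a credible explanation.

The result would therefore support greater reliance on RET in the knockout under these retinoic acid and GDNF conditions, with selpercatinib at 0.1 μM being reasonably selective. The knockout retains about 60% of its uninhibited signal, against 85% for mock. These figures describe viable, metabolically active cell mass, so they do not separate slower growth from death, although a fall below day zero would suggest net cell loss. The pair would be a reasonable model to take into the larger panel.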